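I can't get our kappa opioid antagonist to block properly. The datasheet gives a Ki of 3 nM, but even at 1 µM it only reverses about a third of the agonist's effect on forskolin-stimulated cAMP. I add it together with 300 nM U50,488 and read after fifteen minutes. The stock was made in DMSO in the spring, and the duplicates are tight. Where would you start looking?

I'd start with the order of addition. Added together, U50,488 can inhibit cyclase before the antagonist has equilibrated, and several kappa antagonists bind slowly. Preincubate for 30 to 60 minutes at 37 °C, then keep the antagonist present during stimulation.

The agonist dose probably adds to the problem. In an overexpressing line, 300 nM can be a hundred times the EC50 or more, so a few free receptors give most of the response. Run a U50,488 curve and use its EC80 for blocking experiments.

Third comes the stock, which may have precipitated or degraded. Tight duplicates won't reveal that. Make some fresh from powder, check the salt's molecular weight, and keep intermediate dilutions in DMSO to limit losses to plastic.

One plate should separate these. Run agonist curves alone and with 100 nM antagonist, comparing old and fresh stock, each added simultaneously or beforehand. A competitive antagonist with a Ki of 3 nM should shift the curve about thirtyfold at equilibrium, although a slowly dissociating one may also lower the maximum. Include antagonist with forskolin alone, since a fall in cAMP there would suggest partial agonism.

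If fresh, preincubated compound still barely shifts the curve, try norBNI as a positive control. If that blocks, check your compound by LC-MS or replace the lot.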